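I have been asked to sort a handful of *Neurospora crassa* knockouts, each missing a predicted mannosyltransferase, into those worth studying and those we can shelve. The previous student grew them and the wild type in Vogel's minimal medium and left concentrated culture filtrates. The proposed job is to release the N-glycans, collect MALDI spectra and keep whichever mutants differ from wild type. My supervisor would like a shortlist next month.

What would justify shelving a gene? An unchanged spectrum would not be enough, because deleting something that is switched off in Vogel's changes nothing. I know that *Aspergillus fumigatus* shows its Och1-dependent glycans in Sabouraud broth but gives no sign of them in minimal medium. With only these filtrates, I could discard the best candidate.

So my first effort goes into growth conditions. Nobody knows which ingredient matters in *Aspergillus*, and I cannot assume that *Neurospora* behaves likewise. I will try wild type in Sabouraud and a couple of other broths, searching total secreted protein for new glycans, including masses far above Man9. Then I will grow the whole panel in the promising media, with Vogel's in parallel.

Broth may bring its own glycans, so I will avoid yeast extract, prepare one lot per medium and work up a flask without fungus.

For unchanged mutants, I want the gene put back under a constitutive promoter. New peaks there would mean that the enzyme is capable and I probably have not found its inducing conditions. No new peaks would send me to expression checks and overlapping enzymes. A firm hit needs a wild-type peak that is absent from knockout and blank and rescued by complementation.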